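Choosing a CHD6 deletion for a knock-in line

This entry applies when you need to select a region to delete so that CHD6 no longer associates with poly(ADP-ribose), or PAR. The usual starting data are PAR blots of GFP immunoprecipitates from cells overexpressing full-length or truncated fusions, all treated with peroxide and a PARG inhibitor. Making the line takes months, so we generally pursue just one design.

1. Check total PAR for every construct before ranking deletions. Compare with GFP alone after one hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. Excess CHD6 suppresses PAR production even under PARG inhibition, and truncations may differ in this effect. A blank lane could therefore point you to the wrong region.
2. If any construct abolishes most induction, move the whole panel to biotin-PAR on streptavidin beads. Every fusion then encounters the same supply of polymer.
3. Make extracts from untreated cells, adding protease, PARP and PARG inhibitors. These protect the protein and bait and prevent new polymer from competing.
4. Mix 2 mg of extract with 5 µL of beads for two hours at 4°C, wash, and blot eluates and inputs for GFP. Inputs distinguish poor expression from poor capture.
5. Include biotin-only beads and GFP alone to reveal sticking, and GFP-CHD4 to show that the bait works.
6. Choose a well-expressed deletion that loses capture relative to full-length protein. Check its recruitment by laser micro-irradiation before editing, since beads cannot establish relevance in cells.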